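Give Azotobacter vanadate, starve it of molybdenum, and delete the two nitrogenases meant for those conditions. It can still reduce acetylene as fast as its parent. The remaining enzyme, which normally needs molybdenum, builds up and may be using the vanadium cofactor.

Now picture bacteria fleeing a needle that leaks acid. Remove one acid receptor and they still flee. Escape can persist until a second is deleted with it. In both examples, you underrate the missing part because something else can do its job.

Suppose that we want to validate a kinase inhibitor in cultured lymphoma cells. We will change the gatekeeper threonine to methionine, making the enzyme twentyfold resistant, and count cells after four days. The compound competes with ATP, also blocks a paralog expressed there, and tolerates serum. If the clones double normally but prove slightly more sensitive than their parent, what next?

Again we have tampered with one part and watched only the end result. Our edit may be a partial deletion, since a gatekeeper change can halve activity. The paralog would be the spare nitrogenase or second receptor. But our drug attacks the spare too, so resistance could turn into sensitivity, and we might abandon the right target. That account is inferred from one kinase, so treat it as a hypothesis.

Start by measuring how well each enzyme phosphorylates a separate substrate without drug, because autophosphorylation can hide weakness. Then plate parent and clones with a selective paralog inhibitor, and with another target inhibitor that the mutant enzyme resists and that leaves the paralog alone. Compensating clones should be hypersensitive to the former, but not to the latter or to an unrelated drug.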